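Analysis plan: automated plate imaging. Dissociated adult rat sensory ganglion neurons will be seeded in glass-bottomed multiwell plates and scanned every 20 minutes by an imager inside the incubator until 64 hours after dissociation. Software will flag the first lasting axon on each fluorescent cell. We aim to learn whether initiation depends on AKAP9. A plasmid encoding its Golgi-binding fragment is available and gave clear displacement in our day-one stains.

The test wells will use CRISPR knockout, because the fragment compromises survival over this period whatever the imager, and software would log dying cells as axonless. Before seeding, we will nucleofect membrane GFP with BFP-marked Cas9 and either an AKAP9 guide or a non-targeting guide. Knockout should act soon enough, and we will verify depletion by staining spare wells at 48 hours. For each rat, we will divide initiating neurons by viable, initially axonless, doubly marked neurons, reporting deaths separately. The fragment will be confined to brief assays at about 24–36 hours.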